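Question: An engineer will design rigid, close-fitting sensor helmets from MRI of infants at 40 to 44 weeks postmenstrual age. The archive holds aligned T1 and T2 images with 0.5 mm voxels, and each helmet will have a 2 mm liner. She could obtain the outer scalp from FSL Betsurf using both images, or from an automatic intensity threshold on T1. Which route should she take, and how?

Model answer: The first route assumes that more data must give a better outline. But combining inputs helps only when the addition brings useful information about the feature being sought. Where one input defines an edge sharply and another defines it poorly, a compromise may be worse than the sharp one alone.

Here T1 shows the skin clearly and T2 less so. Probably for this reason, paired-image Betsurf misplaces parts of the neonatal scalp, even in infants at or beyond term. Roughly a twentieth of the surface may be out by 2 mm or more, which is the whole thickness of the liner. An inward error would make a pressure point, and an outward one would leave a sensor loose.

She should take the thresholding route. Adding T2 worsens Betsurf, and merely removing it can still leave isolated errors above a centimetre, whereas thresholding's worst are nearer 4 mm. After excluding cropped or distorted scans, she should choose the T1 threshold that maximises w0 × w1 × (m0 − m1)², where w is the voxel fraction and m the mean intensity on each side. She should fill the mask in all three planes and extract its boundary. Since these error sizes are only a guide, she should check maximum errors against hand tracings before making any helmet.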